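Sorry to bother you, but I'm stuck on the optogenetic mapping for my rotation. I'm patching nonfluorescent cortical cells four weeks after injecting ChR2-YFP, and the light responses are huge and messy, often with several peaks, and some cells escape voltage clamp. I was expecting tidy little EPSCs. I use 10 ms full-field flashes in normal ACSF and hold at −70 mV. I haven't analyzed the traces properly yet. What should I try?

You're probably driving so many axons that you recruit polysynaptic firing, which is common with 10 ms full-field flashes.

1. Shorten flashes to 1 to 2 ms and raise the power from near zero until EPSCs are around 50 to 200 pA. Wait 15 to 20 seconds between trials, and narrow the field if needed.
2. If multiple peaks persist, add 1 µM TTX plus 100 µM 4-AP to isolate monosynaptic input. You may then need longer, brighter flashes.
3. If cells still escape, use a cesium internal with 5 mM QX-314 and keep series resistance below 20 MΩ.

Check onset times in your existing traces too. Consistent latencies of about 2 to 5 ms suggest direct input, whereas onset within 1 ms suggests that the cell itself expresses ChR2 despite looking nonfluorescent.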